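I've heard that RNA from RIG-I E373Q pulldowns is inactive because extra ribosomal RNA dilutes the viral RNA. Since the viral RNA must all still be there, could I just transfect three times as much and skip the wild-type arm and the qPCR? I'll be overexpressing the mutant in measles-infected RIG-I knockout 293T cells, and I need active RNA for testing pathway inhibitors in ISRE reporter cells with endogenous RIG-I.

An inactive pulldown at one dose looks the same whether viral RNA is diluted or missing. E373Q does give roughly triple the RNA with near-background activity, but your shortcut assumes unchanged capture. Host RNA probably binds in place of viral RNA, and constitutive signaling could also suppress infection, so tripling the dose is no assured rescue.

To test your assumption, keep the wild-type arm. Transfect 250 ng into 2.5×10^5 cells per well in 24-well format, reading against a GFP pulldown at 24 hours. Serially dilute wild type's RNA with uninfected-cell RNA at that same total. If it remains active at the yield-matched dilution while the mutant's is silent, dilution alone fails. Combine both pulldowns to look for inhibition.

Then measure measles RNA by RT-qPCR in lysates and, per recovered protein, in pulldowns. Reduced mutant input points to suppressed infection, and reduced recovery from equal inputs shows poorer capture. Even equal capture leaves inhibition or non-stimulatory viral RNA alongside dilution.

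For your inhibitor work, prepare the RNA with wild-type RIG-I.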